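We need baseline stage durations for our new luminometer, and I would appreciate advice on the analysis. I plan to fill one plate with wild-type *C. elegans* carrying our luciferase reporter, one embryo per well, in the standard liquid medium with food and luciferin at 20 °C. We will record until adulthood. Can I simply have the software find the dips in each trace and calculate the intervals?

Your plate contains only wild type under standard conditions, and those animals give four ordinary dips. Extra work is needed when a steep rise replaces a dip, as happens at the fourth molt in *lin-28; lin-46* mutants that fail to shed their pharyngeal cuticle in liquid. Then you would suspect a defective molt and inspect heads from the wells.

Your baseline needs no such inspection. Mark hatching and each dip's start and end, measure each stage from hatching or the previous dip's end to the next dip's end, and use those durations as your reference.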